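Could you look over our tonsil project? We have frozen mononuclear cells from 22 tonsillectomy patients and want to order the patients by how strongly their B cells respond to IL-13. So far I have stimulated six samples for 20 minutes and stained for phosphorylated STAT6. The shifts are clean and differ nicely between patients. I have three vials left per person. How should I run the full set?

Base the order on next-day CD23. People express differing amounts of a truncated IL-13Rα1 that permits STAT6 phosphorylation but suppresses later responses, so a clean shift can come from a poor responder.

Purify B cells by negative selection and culture them with and without 20 ng/mL IL-13. At 24 hours, score each patient as the percentage of live B cells positive for CD23 with cytokine minus the percentage without. Keep pSTAT6 as a supporting measurement. The donor evidence is limited and may not transfer to tonsil, so compare both readouts in your first six patients.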